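How specific is a specific marker? Microbiologists often recognise a strain of Staphylococcus aureus by reading seven conserved genes. Yet purchased mice may already harbour a different strain that matches at all seven. The residents are then scored as the bacteria the experimenter introduced, and a failed colonisation passes for a success.

Immunologists sorting dendritic cells from mouse colon face something similar. Their usual combination of surface proteins also admits unusual macrophages, which swell the count and muddy tests of what dendritic cells do. Both rules distinguish the candidates they were built around, and both fail when an unforeseen one meets the criteria.

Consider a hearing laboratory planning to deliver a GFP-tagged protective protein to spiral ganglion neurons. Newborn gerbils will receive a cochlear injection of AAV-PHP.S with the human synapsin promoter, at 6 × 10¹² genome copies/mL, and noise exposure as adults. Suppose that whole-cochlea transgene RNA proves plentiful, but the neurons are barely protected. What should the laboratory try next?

Calling that RNA neuronal relies on a single criterion, and anything else satisfying it joins the total. The promoter stands where the seven genes and the surface proteins stood, while inner hair cells correspond to the resident bacteria and the macrophages. Their RNA would overstate delivery to neurons, so a useful protein might be abandoned as ineffective.

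Unlike the macrophages, these cells don't naturally carry the marker: they lack synapsin. Even so, this promoter and capsid can label most inner hair cells in neonatally injected gerbils, possibly because the local dose is high. Looking up where synapsin occurs therefore won't help.

The next experiment should locate the transgene itself. Cut fixed, decalcified cochleae into roughly 220 µm sections perpendicular to the modiolus, their central pillar, to display rows of hair cells beside the neurons that innervate them. Stain for GFP, with parvalbumin for neurons and calretinin for hair cells. Count total and positive cells of each kind, alongside untreated animals, before changing the protein.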